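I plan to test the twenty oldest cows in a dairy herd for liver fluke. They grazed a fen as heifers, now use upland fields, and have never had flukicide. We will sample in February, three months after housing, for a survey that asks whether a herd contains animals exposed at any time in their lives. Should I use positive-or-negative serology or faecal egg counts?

Infections too young to detect are little concern after three months indoors.

Old animals that have changed grazing do raise another issue, which is that an enduring trace says little about when or where it was picked up. Without treatment, many cows infected as heifers apparently remain seropositive for years, probably because a few flukes hang on. Your positives may well date from the fen.

That causes an error only when someone assigns the infection to a particular pasture or season. Your survey does neither, and a cow exposed on the fen counts just as much as one exposed last autumn.

Choose serology, since egg counts readily miss light infections in adult cattle. Run the twenty sera at the kit's usual cutoff, and report clear positives as evidence of exposure at some time in life.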